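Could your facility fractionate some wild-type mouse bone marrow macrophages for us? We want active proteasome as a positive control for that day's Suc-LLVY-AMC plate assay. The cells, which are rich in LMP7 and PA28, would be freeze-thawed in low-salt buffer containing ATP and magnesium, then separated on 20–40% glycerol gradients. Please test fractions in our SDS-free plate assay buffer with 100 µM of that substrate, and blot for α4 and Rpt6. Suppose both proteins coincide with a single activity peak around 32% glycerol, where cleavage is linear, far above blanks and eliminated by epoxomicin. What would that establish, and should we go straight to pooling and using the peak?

The α4 subunit marks the 20S core and Rpt6 marks the 19S regulator, so their coincidence with activity well into the gradient is the behaviour expected of assembled, 19S-capped proteasomes. Low salt, ATP and magnesium favour survival of those complexes, and the absence of SDS means that the signal does not depend on detergent opening otherwise latent cores.

Suc-LLVY-AMC can also be cleaved by calpains and other proteases, which matters in a macrophage lysate. Here, however, the activity sediments with proteasome subunits and is eliminated by the highly selective inhibitor epoxomicin, leaving little room for a contaminating enzyme. Linear cleavage far above blanks likewise excludes background fluorescence or spontaneous hydrolysis as the explanation.

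The composition of the peak is less certain. LMP7 and constitutive β5 both cleave this substrate and are both inhibited by epoxomicin, while α4 occurs in either kind of core. PA28 may occupy the free end of a singly capped particle, and such hybrids could sediment within the same peak. The result therefore would not establish a pure population of constitutive 26S proteasomes. That would matter for assigning kinetics to one species, but a positive control only has to show that the assay detects proteasome activity. Every one of these forms serves that purpose, so further blots or selective inhibitors would not change its suitability.

The remaining practical concerns are whether the activity will carry over to the plate and whether it will last. The fractions will already have worked in the intended buffer with the intended substrate, with some glycerol carried over, so compatibility is demonstrated by the fraction test itself. Pooling neighbouring active fractions should simply average their strong signals. Use on the same day avoids prolonged storage, and glycerol helps stabilise the complexes in the meantime.

The result would establish that the peak contains proteasomal chymotrypsin-like activity, consistent with 19S-capped particles and measurable under the plate conditions. The peak should be pooled and used as that day's positive control without further characterisation.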